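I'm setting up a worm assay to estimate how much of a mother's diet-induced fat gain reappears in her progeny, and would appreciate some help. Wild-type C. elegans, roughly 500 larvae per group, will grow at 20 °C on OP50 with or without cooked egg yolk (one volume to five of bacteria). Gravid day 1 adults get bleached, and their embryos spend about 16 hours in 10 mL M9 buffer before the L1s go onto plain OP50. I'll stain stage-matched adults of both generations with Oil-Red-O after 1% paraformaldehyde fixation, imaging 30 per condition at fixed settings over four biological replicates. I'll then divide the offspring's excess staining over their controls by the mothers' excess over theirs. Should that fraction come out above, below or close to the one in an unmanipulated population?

My first thought is that hatching without food could alter the inherited effect. Controls starve too, but that wouldn't cancel a response specific to yolk-fed mothers' offspring. So how long is the fast? Embryos from day 1 adults are mostly young and need roughly 11–14 more hours to hatch at 20 °C. That leaves only about 2–5 hours without food, whereas substantial lasting effects generally follow days of arrest. A few thousand embryos in 10 mL of rocked buffer shouldn't run short of oxygen either.

Could those hours burn off the extra fat that mothers supplied? They might consume some, but an adult has roughly a hundred times an embryo's volume. Even 50% extra embryonic lipid would amount to something like 1% of adult stores. Any sizeable adult excess must reflect altered feeding or metabolism over about three days of growth, which such a short fast is unlikely to reset.

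I also wonder about Oil-Red-O saturating in the fattest mothers. If a true 80% excess read as 60%, an offspring excess of 20% would give 0.33 instead of 0.25. That needs appreciable compression, though, and nothing here suggests it. I'd set the exposure on yolk-fed mothers and measure background-corrected optical density.

I expect your fraction to come out close to that of an unmanipulated population, with no strong reason for a bias in either direction. I'd keep the protocol, hold the hatch to 16 hours for both groups, and report the result as the fraction of excess staining that reappears.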